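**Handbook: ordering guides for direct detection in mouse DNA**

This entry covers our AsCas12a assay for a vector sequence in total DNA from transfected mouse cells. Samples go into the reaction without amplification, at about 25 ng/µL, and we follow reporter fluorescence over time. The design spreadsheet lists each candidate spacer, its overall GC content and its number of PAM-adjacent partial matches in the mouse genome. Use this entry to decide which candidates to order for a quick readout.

Simply taking the guide with the fewest matches may give you a slow one, because equally frequent decoys can delay guides by severalfold different amounts.

1. Score the eight spacer bases nearest the PAM on the guide strand, since overall GC content hides this seed.
2. Prefer five or more purines, then low GC, because such seeds are usually slowed least.
3. Avoid pyrimidine-rich seeds, especially uracil-rich ones, which tend to suffer most.
4. Time the shortlist in mouse DNA and keep the guide reaching half-plateau soonest, because these rules rest on few guides and have exceptions.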